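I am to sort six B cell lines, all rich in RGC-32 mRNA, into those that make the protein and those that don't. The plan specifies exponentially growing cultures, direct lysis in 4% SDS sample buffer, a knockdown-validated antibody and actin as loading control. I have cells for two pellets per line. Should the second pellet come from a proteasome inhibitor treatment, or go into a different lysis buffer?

Antibody specificity would be most people's first doubt, but the knockdown validation covers that.

What bothers me is that I would be declaring something absent after trying only one way of getting it out. An assay sees only what the preparation delivers, and a partial loss can push a scarce substance below detection while a plentiful one still looks fine. Even actin bands would show that I loaded evenly, but say nothing about recovery of RGC-32. I could call a weak expresser negative, and any rise caused by the inhibitor might stay out of sight too.

For this protein the risk is real. Even 4% SDS underreports RGC-32 in B cell lines, and adding 300 mM NaCl brings up weak bands in apparent negatives and strengthens the positives. Salt may break ionic contacts that survive the detergent, though that is untested.

So the second pellet goes into a different buffer. I'll make ours with 0.6 mL of 5 M NaCl replacing water per 10 mL, avoiding KCl because it precipitates SDS. After two cold PBS washes, I'll lyse equal pellets with and without salt at about 50 µL per million cells, sonicate and heat them identically, and run equal cell equivalents on one blot with a known expresser. If salt reproducibly helps, I'll classify all six lines in that buffer, and only then try the inhibitor.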